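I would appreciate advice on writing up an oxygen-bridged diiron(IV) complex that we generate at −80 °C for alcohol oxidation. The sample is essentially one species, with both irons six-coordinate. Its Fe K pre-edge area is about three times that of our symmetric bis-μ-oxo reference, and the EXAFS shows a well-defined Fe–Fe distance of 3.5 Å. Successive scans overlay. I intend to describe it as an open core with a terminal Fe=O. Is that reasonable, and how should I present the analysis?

Yes, go ahead with that assignment. A strong pre-edge misleads when a closed core with unequal bridge bonds remains possible, because such a core can be as intense as one carrying a terminal oxo. Your irons are 3.5 Å apart. Two oxo bridges would hold them at around 2.8–3.0 Å, so that explanation is unavailable and the conventional reading applies.

1. Put the sample and reference on the same energy scale and normalize their edge jumps identically.

2. Fit both pre-edges with the same background treatment, peak functions and energy window. Quote the areas and their ratio, allowing at least 10% uncertainty in each area.

3. Show the EXAFS fit beside the pre-edge comparison, and mention that repeated scans were unchanged.

4. State that the metal separation identifies an open core and that the high intensity supports a short terminal Fe=O bond on at least one iron.

You do not need to search through distorted closed models before submitting, since they could not span the distance you have measured.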